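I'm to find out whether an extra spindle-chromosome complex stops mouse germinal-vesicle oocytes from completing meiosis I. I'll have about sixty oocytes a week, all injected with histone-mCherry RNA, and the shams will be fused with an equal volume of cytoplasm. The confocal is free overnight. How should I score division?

Injury from fusion is the obvious worry, but the shams are fused too. What makes me hesitate is that filming would expose living cells to something throughout the process I'm measuring. A shared exposure cancels only if both groups respond to it equally. In endothelial cells, an antibody used to label secreted cargo hardly changes granule-to-granule fusion alone, yet greatly increases it alongside an actin drug, which then gets the credit.

My transfer could likewise make oocytes less tolerant of imaging, perhaps through light damage to the extra labelled chromatin, though that's untested. I'd then overstate the arrest, or report one that never happens in the dark.

So I'll split transfers and shams from every batch between microscope and incubator. I'll score polar bodies in all four groups at the same hour and confirm segregation with chromosome spreads. Poor division in filmed shams would be a warning, but healthy shams won't clear the method. I'll attribute to the transfer only the deficit that remains without filming.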